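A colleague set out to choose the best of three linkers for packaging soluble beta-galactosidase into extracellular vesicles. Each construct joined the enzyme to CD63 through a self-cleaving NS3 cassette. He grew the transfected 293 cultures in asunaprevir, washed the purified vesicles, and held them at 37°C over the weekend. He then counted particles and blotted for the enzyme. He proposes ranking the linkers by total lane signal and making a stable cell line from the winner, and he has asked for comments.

Repeat all three productions without asunaprevir before choosing a linker. Cargo loaded under the drug remains almost entirely tethered, and warming isolated vesicles for up to 72 hours releases no appreciable extra amount. The present ranking would therefore mostly reflect how well each intact fusion is packaged. The inhibitor is also unnecessary, because cleavage appears slow enough for some fusion to reach forming vesicles and release its cargo there.

I recommend the following procedure.

1. Grow each transfected culture in drug-free, serum-free medium at 37°C.
2. Include a small culture with 3 µM asunaprevir to mark the fusion, and one expressing unanchored enzyme to confirm that passive loading is negligible.
3. Harvest at 48 hours. Isolate at 4°C by differential centrifugation, iodixanol flotation and a PBS wash.
4. Analyze immediately or freeze at −80°C. Treat the extent of cleavage as settled at this point.
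5. Blot cells and vesicles with an antibody that recognizes the released enzyme. Look for free enzyme at its own mass plus remaining tags, and fusion roughly 60 kDa higher.
6. Calculate free/(free + fusion), and then rank the linkers by free signal per particle. A linker that is cut too early could give an impressive fraction while loading very little.
7. Confirm that the free enzyme resists proteinase K unless detergent is added, since size alone does not show that it is inside.

If all three give little free enzyme, consider a DnaB mini-intein modified for C-terminal cleavage. It can load more free cargo than NS3, although it also stops cleaving after isolation.

These expectations rest on representative Cre blots from one producer line, so he should repeat the ranking before committing to a stable line. Lower drug doses, withdrawal before harvest and prolonged dialysis are untested. Each would need a drug-free comparison and a cleavage time course.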